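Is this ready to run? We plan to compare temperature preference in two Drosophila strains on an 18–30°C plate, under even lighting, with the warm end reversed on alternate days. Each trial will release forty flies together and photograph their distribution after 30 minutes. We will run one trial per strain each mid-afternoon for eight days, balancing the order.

Attraction to one side of the room is the obvious worry, and reversing the gradient handles it.

Half-hour trials can also be wasteful. Waiting beyond the point where subjects have settled pushes later tests to a different time of day. For flies tested alone, one reading at about three minutes is enough, and longer trials create a queue whose last members read warmer.

That shortcut, though, applies to solitary flies, and you are releasing forty together. For groups, 20–30 minutes is the established duration, and quick settling by individuals doesn't justify cutting it.

Go ahead as written. Photograph at 30 minutes and treat each release as one replicate.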